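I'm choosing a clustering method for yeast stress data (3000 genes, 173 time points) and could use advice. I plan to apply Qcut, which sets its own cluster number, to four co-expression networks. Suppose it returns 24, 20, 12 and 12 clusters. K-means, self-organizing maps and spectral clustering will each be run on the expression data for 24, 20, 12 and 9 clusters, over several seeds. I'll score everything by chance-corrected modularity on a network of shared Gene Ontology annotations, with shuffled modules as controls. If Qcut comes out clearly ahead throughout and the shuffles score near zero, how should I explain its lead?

Borrowing Qcut's cluster numbers could handicap the competitors if their best settings lay elsewhere. However, matching numbers also removes a difference in granularity that affects modularity, and the range from 9 to 24 is reasonably broad. Reversing a clear lead throughout would require a sharp optimum between or beyond those settings, which is unlikely for data dominated by a few broad stress programmes.

Network construction does more than reformat the data: it discards weak similarities and, with correlation, ignores amplitude. That is a legitimate part of the method, provided the competitors receive standardized profiles.

The scoring step might seem to reward Qcut for optimizing modularity itself, but the scored edges come from annotations it never sees. Shuffles near zero show that cluster sizes alone earn no credit. Heavily annotated groups such as ribosomal genes carry extra weight, but every method can recover them.

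The lead is best explained by Qcut recovering more functionally coherent modules in these data. Most likely, the sparse network suppresses noisy similarities, while community detection accommodates groups of uneven size and shape that centroid methods split or merge. Choosing Qcut is justified, with the credit going to network construction and partitioning together.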